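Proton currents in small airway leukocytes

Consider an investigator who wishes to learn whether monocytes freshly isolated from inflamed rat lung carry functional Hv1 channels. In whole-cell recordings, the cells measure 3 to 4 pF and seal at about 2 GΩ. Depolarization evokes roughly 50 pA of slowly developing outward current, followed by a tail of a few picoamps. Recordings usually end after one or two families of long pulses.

Subtract leak separately from every sweep of a voltage ramp, because at strongly activating voltages the seal passes as much current as the channels. The conventional test, tail reversal, is unreliable here, since residual leak displaces it toward zero and makes genuine currents fail.

Use heavily buffered solutions of impermeant ions, at pH 6.2 internally and 7.4 externally. From a holding potential of −80 mV, deliver a two-second ramp spanning −60 to +150 mV every 10 to 15 seconds. Fit I = aV + b between −60 and −30 mV, subtract it across the trace, and average the remainder near +145 mV over three stable sweeps.

Next, lower bath pH to 6.4, 6.2 and 5.7, and restore it. Hv1 current diminishes reversibly as its threshold rises about 40 mV per unit. Finally, apply 200 µM ClGBI, which should remove roughly three quarters but is insufficient evidence alone.

These settings derive from mouse tumor cells and may need adjustment. Verify in particular that the fitted interval is linear and below threshold. Steps and tails remain preferable wherever cells permit them.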